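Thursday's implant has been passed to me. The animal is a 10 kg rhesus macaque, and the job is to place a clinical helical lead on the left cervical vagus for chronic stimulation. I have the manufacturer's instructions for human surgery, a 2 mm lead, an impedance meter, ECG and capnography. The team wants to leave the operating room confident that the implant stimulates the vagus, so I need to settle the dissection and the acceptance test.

The lead size suits this animal, but the human instructions could mislead me on anatomy. In a rhesus, the sympathetic trunk usually travels beside the vagus and is sometimes fused with it. If I wrap an intact cord without finding the trunk, I may stimulate both nerves and reverse the cardiac response. Finding it is my priority.

1. I will open the carotid sheath and bluntly mobilize about 3 cm of vagus with vessel loops.
2. Under magnification, I will follow the trunk through the entire exposure, since it can join partway. If I see no trunk, I will suspect fusion.
3. I will dissect a distinct trunk away. For a fused one, I will make an exception to preserving the epineurium, delicately opening the shared covering and parting the nerves without injuring fascicles.
4. I will seat both contacts, then the anchor, and check that no coil holds the trunk.
5. I expect about 2.4 ± 1 kΩ at 1 kHz, although two enclosed nerves could pass that check too.
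6. With the animal breathing spontaneously on propofol, I will deliver biphasic pulses at 30 Hz and 100 µs per phase for 30 seconds, with at least 30 seconds of rest before and after. Slowing takes about 15 seconds to start, so brief trains could miss it.
7. Working up from 0.2 mA, I will calculate 100 × (rate − baseline) / baseline. I want a repeatable respiratory fall exceeding 20%, probably around 0.8–1.2 mA.

Heart rate should barely drop, so I will not chase bradycardia. If it rises, I will look for trapped sympathetic tissue, reseat and retest. That warning sign rests on little evidence, and its absence cannot exclude sympathetic fibers inside the vagus.

From about two weeks, I will recheck awake with 10-second trains and nasal capnography, looking for lower expired carbon dioxide at roughly 0.5–1 mA and stopping at any discomfort.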